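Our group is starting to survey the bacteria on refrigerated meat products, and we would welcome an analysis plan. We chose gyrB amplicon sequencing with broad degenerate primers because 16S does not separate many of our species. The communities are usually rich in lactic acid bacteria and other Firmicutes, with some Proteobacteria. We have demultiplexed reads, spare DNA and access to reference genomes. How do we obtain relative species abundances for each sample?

The decision that matters most is to count parE along with gyrB. Broad primers such as F64/R353 amplify this paralogue in Firmicutes, and for many meat species it accounts for 60–95% of the reads. Keeping one single-copy gene sounds careful, but expect it to cut Carnobacterium counts about 3- to 20-fold and Leuconostoc counts up to tenfold. Lactobacillus sakei loses much less and Proteobacteria lose nothing, so the profile tilts towards them.

1. Collect gyrB and parE from several genomes of every expected species. Trim them to the amplified region and record the gene and species.
2. Classify your cleaned reads against the combined set. Base the cutoffs on distances within and between reference species. Strains of one species may share only 94–95% gyrB identity, so 98% can be too strict.
3. Compute abundance as (gyrB reads + parE reads for the species) / (all gyrB and parE reads in the sample). Leave the sums unhalved, as species rich in parE reads are not generally inflated by this.
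4. Track parE / (gyrB + parE) for each species across samples. It should be fairly stable. If it varies by much more than 10–15 percentage points, look for sparse counts or wrong assignments.
5. If you count lineages, do so for each gene separately, since one strain can contribute a variant of both.
6. Sequence a mock community, and use your spare DNA for genus-level 16S profiling or species-specific qPCR on a subset. For qPCR, multiply each proportion by the total bacterial load, regress against the qPCR estimate on log scales, and examine residuals by species.

Report the abundances as semiquantitative. Even with both genes, Lactococcus may appear too high, Leuconostoc too low and Brochothrix far too low. An uncharacterised genus can be missed altogether, so include 16S for unfamiliar products.

The losses above are inferred from read shares rather than tested directly, so calculate your mock community both ways to see the effect. Remeasure the shares if your primers or PCR conditions differ. Where parE does not amplify, gyrB alone is enough.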